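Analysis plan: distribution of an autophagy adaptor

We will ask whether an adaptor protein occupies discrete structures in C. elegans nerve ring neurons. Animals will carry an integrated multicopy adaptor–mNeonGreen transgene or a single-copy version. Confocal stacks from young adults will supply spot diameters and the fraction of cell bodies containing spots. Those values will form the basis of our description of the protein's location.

The customary analysis accepts puncta that survive a reduction to one copy, but mNeonGreen can pass that test with no protein attached. It forms foci in some neuronal cell bodies, prominently from multicopy transgenes and more faintly from a single copy.

We will therefore pair each fusion with a tag-only strain of the same promoter, expression level and age, scoring many cells from the same neurons. Comparable foci will flag the adaptor puncta as suspect, without establishing that they are false.

Whatever that control shows, the primary analysis will use the adaptor fused to monomeric EYFP (A206K verified) at similar expression. This tag alone stays diffuse in these neurons. Puncta that persist will be classed as independent of mNeonGreen.

Loss of puncta will be ambiguous, since acid quenches EYFP and the adaptor could occupy acidic compartments. In that event we will stain the untagged adaptor with an antibody.

We will assign a punctate localisation only with support from monomeric EYFP or staining. Otherwise we will report possible tag artefacts.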